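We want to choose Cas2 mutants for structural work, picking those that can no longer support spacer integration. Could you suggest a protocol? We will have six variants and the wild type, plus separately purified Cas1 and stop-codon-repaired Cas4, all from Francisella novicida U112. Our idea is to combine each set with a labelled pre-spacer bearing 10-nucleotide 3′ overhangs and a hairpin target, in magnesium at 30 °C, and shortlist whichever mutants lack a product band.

Your product band forms in two stages, with Cas4 shortening the overhangs and Cas1–Cas2 then integrating the DNA. Cas1 blocks the first stage when the proteins are added together, so every Cas2 would look dead, including the wild type. Separating the stages restores the signal.

Make one pool of about 10 nM pre-spacer and 5 µM Cas4, with no other protein, and hold it at 18 °C for 30 minutes. Split it, and give each portion 1 µM Cas1, 10 µM of one Cas2 and 150 nM target. After 30 minutes at 30 °C, add EDTA and proteinase K and run a denaturing gel.

Include catalytically dead Cas4 to rule out stray nucleases. Test each Cas2 with Cas1 on pre-trimmed DNA too, omitting the Cas4 treatment, which would degrade it. If the wild-type band is faint and substrate has disappeared, try less Cas4 or a shorter treatment. Any statement about PAM removal or orientation will need sequenced junctions.

Shortlist only those mutants that lose the band in staged reactions where wild-type Cas2 clearly gives one.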